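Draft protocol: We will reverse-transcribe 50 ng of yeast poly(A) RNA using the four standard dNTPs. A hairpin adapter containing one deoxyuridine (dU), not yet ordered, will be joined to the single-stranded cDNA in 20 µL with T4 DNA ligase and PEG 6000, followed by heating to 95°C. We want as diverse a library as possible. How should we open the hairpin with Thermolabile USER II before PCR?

Comments: The obvious fear, that USER II will cut the cDNA too, can be dismissed because you synthesise it without dUTP.

My concern is the liquid in which the substrate arrives. Ingredients left from one stage can impair the next, unnoticed by controls that lack them. In vaccine testing, preservative carried onto an antibody plate depresses the signal, possibly by damaging the reagents, while a preservative-free standard behaves normally.

Your equivalent is the heat-treated ligation. Digesting in it would leave most hairpins closed and poorly amplifiable, and extra cycles are unlikely to recover that diversity. USER II manages about 97% of free adapter in ligation buffer but only about 10% of product in the completed reaction, probably owing to carryover of something still unidentified. Cleanup raises this to about 86% at a cost of about 9% of the product, perhaps more with trace input.

1. Order the adapter with dU in the paired stem, where cleavage is better than in the loop.
2. Make the cooled ligation up to 50 µL with water.
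3. Purify on an RNA Clean & Concentrator column, eluting in 16 µL of water.
4. Add 2 µL of 10× CutSmart and 2 µL of USER II (1 U/µL), and incubate at 37°C for 15 minutes.
5. Column-purify again before PCR to remove cut adapter fragments.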